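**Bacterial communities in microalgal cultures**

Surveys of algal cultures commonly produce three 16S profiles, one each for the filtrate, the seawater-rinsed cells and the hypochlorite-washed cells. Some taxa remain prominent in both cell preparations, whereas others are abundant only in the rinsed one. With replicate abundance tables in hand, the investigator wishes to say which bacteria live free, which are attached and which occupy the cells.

Reads from bleached cells reflect the DNA that survived treatment, which need not represent every bacterium that replicates inside. An endosymbiont holding roughly a third of rinsed-cell reads can finish below 5%. Its internal DNA may be damaged, or much of its population may be in an extracellular stage. Assigning all depleted taxa to the surface therefore risks overlooking it.

1. Judge association by comparing rinsed cells with filtrate. Never convert the bleached-to-rinsed ratio into a proportion inside.
2. Report associated but depleted taxa as closely associated, with location unresolved. Supply both percentages, and name surface attachment alongside the two explanations above.
3. Place unclassified sequences in a phylogeny to detect obligately intracellular lineages, and screen for alternative hosts by 18S sequencing.
4. Assign location only after taxon-specific fluorescence in situ hybridization with an antisense control. Inspect many cells in orthogonal confocal views, adding transmission electron microscopy where available.

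The basis for this caution is narrow, and damage to internal DNA has not been demonstrated. Other hosts or milder washes may behave differently, and depletion itself never indicates internal residence.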